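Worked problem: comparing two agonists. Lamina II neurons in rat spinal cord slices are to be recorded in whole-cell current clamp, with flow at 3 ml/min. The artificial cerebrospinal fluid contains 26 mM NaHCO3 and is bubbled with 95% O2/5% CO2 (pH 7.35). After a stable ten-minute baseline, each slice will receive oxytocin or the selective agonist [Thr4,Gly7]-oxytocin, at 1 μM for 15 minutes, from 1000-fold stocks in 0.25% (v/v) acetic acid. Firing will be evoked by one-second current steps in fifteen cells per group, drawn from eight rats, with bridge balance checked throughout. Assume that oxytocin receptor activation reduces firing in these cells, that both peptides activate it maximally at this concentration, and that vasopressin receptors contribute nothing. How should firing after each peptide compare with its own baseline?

Let's start with what reaches the slice. Each neuron sees the peptide plus a little acetic acid, and since acid can affect potassium channels and acid-sensing channels, we should ask whether the solvent could change firing by itself.

Glacial acetic acid is about 17.5 M, so a 0.25% stock is about 44 mM, and our thousandfold dilution leaves 44 μM. We add that to 26 mM bicarbonate with the CO2 held steady by bubbling. We consume less than 0.2% of the bicarbonate, which lowers pH by roughly 0.001 unit. We would need a shift on the order of a tenth of a unit or more to expect a noticeable effect. The acetate itself is also far below the millimolar concentrations used to acidify cells or alter their metabolism. So we can set the solvent aside.

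Next, could fifteen minutes of exposure hide the response? At 3 ml/min, a typical chamber exchanges within a minute or two, leaving ample time for peptide to enter the slice. Oxytocin receptors can desensitize, so the effect might ease late in the application. That could reduce its size, but it would have to be almost complete before our first measurements to conceal it, which is unlikely if we give current steps throughout.

That leaves the pharmacology we were given. Both peptides activate the same receptor maximally, that receptor reduces firing, and vasopressin receptors contribute nothing, so the analogue's greater selectivity makes no difference here.

We therefore expect firing to fall below its own baseline after both oxytocin and [Thr4,Gly7]-oxytocin, with fewer spikes for the same one-second current step. The two reductions should be about the same size, although the information given doesn't tell us how large.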